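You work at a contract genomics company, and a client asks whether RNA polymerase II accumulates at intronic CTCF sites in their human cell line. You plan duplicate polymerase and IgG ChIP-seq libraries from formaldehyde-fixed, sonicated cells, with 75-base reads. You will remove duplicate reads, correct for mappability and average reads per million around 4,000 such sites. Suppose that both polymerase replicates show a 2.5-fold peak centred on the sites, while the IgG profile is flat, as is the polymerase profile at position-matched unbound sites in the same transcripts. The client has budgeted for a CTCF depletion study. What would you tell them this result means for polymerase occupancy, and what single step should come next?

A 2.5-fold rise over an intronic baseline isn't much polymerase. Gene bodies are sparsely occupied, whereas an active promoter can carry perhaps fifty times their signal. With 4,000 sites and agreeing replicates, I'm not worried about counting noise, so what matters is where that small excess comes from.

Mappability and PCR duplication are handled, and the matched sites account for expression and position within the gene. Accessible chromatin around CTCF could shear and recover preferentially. Nothing so far establishes that a fragment from a CTCF site is more likely to carry polymerase than any other. My read count depends on both how many fragments were available and what fraction was pulled down, and I've measured only the product. Can the controls supply the missing denominator? Unbound sites can't, because their chromatin differs. IgG yields a sparse, unrepresentative sample, so I can't rely on it either.

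Could availability alone give 2.5-fold? I have no way to calculate that. There is some experimental evidence, though not much, that input can peak two- to threefold at intronic CTCF sites despite flat IgG, leaving no enrichment once divided out. That needn't hold in this line, but an input library would reveal it cheaply. Depletion wouldn't, because losing CTCF could close the chromatin and erase a recovery artefact too.

I'd tell the client that this is a read peak of undetermined origin, with a real risk that it contains no extra polymerase. The next step is to sequence input from the same sonicated chromatin and compare ChIP-to-input ratios at CTCF and matched sites.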